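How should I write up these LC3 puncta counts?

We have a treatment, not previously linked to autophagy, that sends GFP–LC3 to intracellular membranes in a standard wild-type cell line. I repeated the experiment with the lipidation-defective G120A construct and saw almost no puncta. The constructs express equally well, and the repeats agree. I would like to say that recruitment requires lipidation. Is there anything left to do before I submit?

Best answer: Yes, test both constructs in cells that cannot lipidate any LC3. G120A can stay diffuse in wild-type cells yet form puncta under the same treatment in ATG5 knockouts. Your cells still contain native lipidated LC3, which may beat the mutant to the membrane. Equal expression and consistent repeats leave that possibility untouched, and it could reverse your conclusion.

Get an ATG5 knockout with its parental line, and make sure a blot shows no LC3-II in the knockout even with chloroquine. Put each construct into each line separately. Split those four combinations among vehicle, your treatment and two hours of starvation, for twelve groups. Starvation should produce new puncta only in parental cells carrying normal GFP–LC3.

For every combination, take treated minus vehicle puncta per cell. Don't borrow the parental baseline, because p62 builds up in knockouts and can pull unlipidated LC3 into clumps. Then look for one of these patterns:

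- Both constructs respond in the knockout. Lipidation is not required, though the lipidated form may be favored when available.
- Only normal GFP–LC3 in parental cells responds. Your claim is supported, as long as the knockout still makes the target membranes.
- Only normal GFP–LC3 responds in the knockout. Look for leftover or ATG5-independent lipidation.

Next, co-stain to show that the puncta are on your membranes. Wash out soluble protein with saponin and blot what remains for endogenous LC3, with a membrane protein as loading control. If treatment increases retained LC3-I in knockouts, with no LC3-II, that supports association without lipidation. Seeing LC3-I retained in parental cells too makes a knockout quirk less likely.

The evidence for masking is thin, and competition has not been tested directly, so your first reading may be right. If you must submit now, say that G120A was not recruited in cells containing endogenous lipidated LC3, and leave the requirement open.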